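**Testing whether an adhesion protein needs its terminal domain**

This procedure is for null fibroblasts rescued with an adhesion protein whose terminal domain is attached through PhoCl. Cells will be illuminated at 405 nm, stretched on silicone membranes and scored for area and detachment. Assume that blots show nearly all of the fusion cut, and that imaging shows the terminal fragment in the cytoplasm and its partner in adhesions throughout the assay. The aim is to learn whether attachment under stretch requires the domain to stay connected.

1. **Review the evidence for disconnection.** PhoCl misleads when illumination is taken as proof that a linkage has opened. In talin-1 at residue 447, it leaves fibroblasts spread although the linkage is essential. Here, the blots establish cutting and the images establish separation, so failed disconnection cannot explain an unchanged cell. Keep the PhoCl construct.

2. **Use the exposure and timing that those checks cover.** The evidence for separation applies to these conditions.

3. **Include unlit cells and an illuminated noncleavable fusion.** The first group shows what stretch does to cells with intact protein, and the second reveals effects of violet light itself.

4. **Stretch every group equally.** Some connections matter only when pulled, so resting cells would give an incomplete answer.

5. **Measure each cell before and during stretch, and count those that detach.** Scoring only the survivors would hide a loss of adhesion.

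6. **Take the comparison at face value.** If cleaved cells hold as well as controls across independent cultures, conclude that the connection is dispensable for attachment at this load and over this period.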